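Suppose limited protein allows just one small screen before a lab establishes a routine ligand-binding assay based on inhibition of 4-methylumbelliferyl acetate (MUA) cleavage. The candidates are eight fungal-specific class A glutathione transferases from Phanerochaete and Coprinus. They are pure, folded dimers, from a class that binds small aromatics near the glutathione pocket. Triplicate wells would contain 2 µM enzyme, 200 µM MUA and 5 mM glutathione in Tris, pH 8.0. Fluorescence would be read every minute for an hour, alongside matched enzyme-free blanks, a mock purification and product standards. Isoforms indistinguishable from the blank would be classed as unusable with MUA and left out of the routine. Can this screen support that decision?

Your purity, folding and mock-purification checks make damaged protein or a contaminating esterase unlikely explanations, so the main question is whether an active isoform could look like the blank.

MUA can be cleaved without reaching an enzyme. At pH 8, roughly a tenth or more of your 5 mM glutathione is thiolate, which attacks activated aryl esters, and Tris and hydroxide add to that. Matched blanks measure this background, but cannot recover sensitivity lost to it. If even 1% of the MUA reacts per minute, that is 2 µM per minute, equal to your enzyme turning over once a minute. A slower isoform could be obscured despite being usable with less glutathione.

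MUA that does reach the enzyme must find its site available. Since this class binds small aromatics near the glutathione pocket, glutathione could be a required cosubstrate, but it could also obstruct MUA binding. At 25 times the MUA concentration, it might suppress an isoform that hydrolyses the ester well on its own. Neither the blank nor the mock would reveal that.

The released fluorophore could also bind the protein and be quenched, but 2 µM enzyme can hide only a few micromolar of product. Product inhibition should matter least in the early readings, which you already collect.

Glutathione therefore remains a credible cause of false negatives, both by raising the background and by inhibiting the enzyme. As designed, the screen could identify usable isoforms, but it could not justify discarding the others.

I would use the same number of wells differently, testing each isoform at zero, about 0.2 mM and 5 mM glutathione, with replicated blanks for each condition and smaller volumes if needed to allow duplicates. Compare initial rates, and leave out only the isoforms that match their blanks in all three conditions.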